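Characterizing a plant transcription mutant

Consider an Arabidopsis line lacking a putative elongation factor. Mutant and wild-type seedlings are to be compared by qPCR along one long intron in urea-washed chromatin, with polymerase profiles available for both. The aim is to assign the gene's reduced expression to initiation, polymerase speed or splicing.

Measure total RNA from the same harvest as a precaution, since chromatin can miss the slope of faster splicing in a long plant intron and implicate initiation alone. First calibrate the wild-type total profile against genomic DNA. A downward 5'-to-3' trend means that lariats are degraded faster than polymerase travels. A 3'-rising mutant/wild-type total ratio then indicates slower splicing, provided neither speed changes. For this mutant, take the elongation change from the polymerase profiles. Finally, fit initiation and splicing to both fractions jointly, including a lariat term weighted fully in total RNA and freely in chromatin.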